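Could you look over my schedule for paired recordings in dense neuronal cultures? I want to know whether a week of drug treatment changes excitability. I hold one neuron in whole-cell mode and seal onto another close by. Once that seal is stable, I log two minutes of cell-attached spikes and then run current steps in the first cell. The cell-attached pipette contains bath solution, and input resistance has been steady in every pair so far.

Add a wait of 10 minutes, and never less than 5, between your latest seal and any measurement, including the spike log. Restart the timer after every approach, and use the same delay in both groups.

Approaching and sealing mechanically launch a calcium wave that leaves some neighbors easier to fire for minutes, which is just when you are recording. Bath solution in the pipette does not prevent this, and input resistance does not reveal it. For the sealed cell itself, waiting is a precaution, so check that its minute-by-minute spike rate has leveled off.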